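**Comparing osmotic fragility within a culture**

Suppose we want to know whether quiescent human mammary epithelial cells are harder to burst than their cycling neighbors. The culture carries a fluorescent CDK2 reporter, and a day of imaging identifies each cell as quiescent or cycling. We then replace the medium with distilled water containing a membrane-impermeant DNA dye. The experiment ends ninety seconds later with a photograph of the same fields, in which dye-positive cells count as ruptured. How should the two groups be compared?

Compare them directly, using the identities assigned before the water was added. In each dish, divide the number of ruptured quiescent cells by the starting number of quiescent cells, and do the same for the cycling cells. Take the difference between these fractions, then average it across independent cultures.

Starting identities do mislead in longer experiments. When cultured, nontransformed human epithelial cells spend a day or two under genotoxic, oxidative or unfolded-protein stress, many cycling cells become quiescent. The group called cycling is then a mixture, and equal survival in the two groups does not rule out protection by quiescence.

That change of state takes hours, however, and this assay is over in ninety seconds. A cell that is cycling when the water arrives has no time to withdraw from the cycle before it is scored. Each label therefore describes the cell throughout the challenge, regardless of what makes one cell sturdier than another. Use the original two groups, and report the difference in ruptured fraction with its 95% confidence interval.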